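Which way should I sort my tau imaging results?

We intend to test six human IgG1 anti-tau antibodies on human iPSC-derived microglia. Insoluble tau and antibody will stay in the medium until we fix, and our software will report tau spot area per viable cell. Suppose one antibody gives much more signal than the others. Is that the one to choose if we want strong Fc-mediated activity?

Best answer: Find out what Fcγ receptor blockade does in your cells before choosing. A fixed image shows the tau that arrived minus the tau that was lost, so high activity can produce a low signal.

That happens in neonatal mouse primary microglia under continuous exposure to low-dose insoluble tau. Active mouse IgG1 antibodies dim those cells, and for one antibody, preventing receptor engagement is known to raise staining to around double the level without anti-tau antibody. Picking the brightest well there favours the disabled antibody. Whether human microglia and human IgG1 follow this pattern isn't established.

Run your complexes with and without a blocker suited to human Fcγ receptors, adding it beforehand and again with the complexes. Include a matched isotype control, and fix at your normal time.

Where blockade reduces the signal, you can reasonably use brightness for receptor-dependent activity. Where blockade increases it, calculate 1 − (candidate ÷ isotype) within each cell batch, report that as net lowering of tau staining, and choose the antibody with the largest value.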